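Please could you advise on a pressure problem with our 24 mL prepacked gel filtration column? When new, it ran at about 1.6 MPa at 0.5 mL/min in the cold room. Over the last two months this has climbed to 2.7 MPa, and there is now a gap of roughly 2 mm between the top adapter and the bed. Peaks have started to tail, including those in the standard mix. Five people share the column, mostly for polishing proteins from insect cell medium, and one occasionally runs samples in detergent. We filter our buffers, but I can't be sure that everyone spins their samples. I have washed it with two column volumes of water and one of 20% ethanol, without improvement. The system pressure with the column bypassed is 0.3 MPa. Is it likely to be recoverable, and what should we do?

Yes, it is probably recoverable. The likeliest cause is a top filter clogged with sample debris, followed by protein, lipid and detergent fouling of the upper bed. Water and ethanol remove little of either. The bed has also compressed, and the resulting gap could explain the tailing. Your bypass pressure largely clears the instrument, though check the column's own tubing and connectors.

Stop running samples and look up the pressure limit, as you may be near it. Replace the top filter following the manufacturer's instructions, then recheck the pressure with the same buffer, flow and temperature. A large drop identifies the filter as the culprit. Compare in water or buffer, since cold 20% ethanol raises the pressure considerably.

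I'd then clean it either way. Assuming it is a Superdex or Superose, let it reach room temperature and run one column volume of 0.5 M NaOH at 0.1 to 0.2 mL/min, bypassing the detector. Reverse the flow if the manual permits, so debris leaves by the shortest route. Follow promptly with two volumes of water, then buffer until the pH is normal. If pressure remains high, try 30% isopropanol slowly for lipids and detergent, with water before and after. For stubborn protein, use 1 mg/mL pepsin in 0.1 M acetic acid and 0.5 M NaCl overnight, then repeat the NaOH wash.

Once the bed has settled under normal flow, lower the adapter onto it without trapping air. Inject 100 µL of 1 to 2% acetone, compare plate count and asymmetry with the specification, and rerun your standards. If they still tail, removing the top 2 to 3 mm of resin and resetting the adapter is a last resort. Persistent tailing after that, or a cracked bed, means replacement.

To prevent a recurrence, have everyone spin samples at 15,000 g or more for ten minutes just before injection. Set a pressure alarm, log pressures, and clean every 10 to 20 runs and after detergent samples.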